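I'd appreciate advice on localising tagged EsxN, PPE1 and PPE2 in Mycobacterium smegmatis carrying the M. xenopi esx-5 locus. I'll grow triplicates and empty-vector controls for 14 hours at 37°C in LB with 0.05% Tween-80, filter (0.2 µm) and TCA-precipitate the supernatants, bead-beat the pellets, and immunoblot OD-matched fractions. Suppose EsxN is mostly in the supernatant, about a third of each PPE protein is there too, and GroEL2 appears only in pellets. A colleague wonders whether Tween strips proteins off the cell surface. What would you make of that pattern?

Finding GroEL2 only in the pellets argues well against lysis. Releasing a third of a cytoplasmic protein would take substantial cell breakage, which should give an obvious GroEL2 band in the supernatant. Filtration removes intact cells, so provided the bands are absent from the empty-vector controls, all three proteins are probably being exported.

Where they would sit after export is less clear, and your colleague's point matters here. Mycobacteria have a loosely attached capsular layer, and growth in 0.05% Tween-80 sheds much of it into the medium. Your cells will be exposed for all 14 hours, and PPE proteins are often associated with the surface, so shedding could account for much or all of that soluble third. GroEL2 cannot exclude this, because the outer layer can come off while the cells stay intact. The empty-vector cultures cannot either, since they have no tagged protein to lose. EsxN is less of a concern, as small Esx proteins are typically released in soluble form.

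To distinguish the possibilities, grow parallel cultures with and without Tween from washed inocula. Match them by pellet protein or wet weight, because clumping will make OD unreliable. Then extract the intact detergent-free cells with a mild detergent such as Genapol X-080, and blot the medium, surface extract and remaining pellet, probing for GroEL2 throughout. If the PPE signal moves from the medium to the surface extract when Tween is omitted, the detergent was releasing it. If it stays in the medium, release does not need Tween.

I would read your pattern as good evidence that all three proteins are exported, with EsxN probably secreted into the medium. Whether PPE1 and PPE2 are freely secreted or normally surface-bound remains open until you have the detergent-free comparison.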